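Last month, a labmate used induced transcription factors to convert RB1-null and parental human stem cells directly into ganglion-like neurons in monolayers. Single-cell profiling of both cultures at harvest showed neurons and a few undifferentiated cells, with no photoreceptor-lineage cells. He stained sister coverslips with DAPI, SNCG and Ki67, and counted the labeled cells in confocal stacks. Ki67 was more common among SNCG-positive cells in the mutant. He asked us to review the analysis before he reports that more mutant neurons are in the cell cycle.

His approach suits these cultures. SNCG with Ki67 does mislead in RB1-deficient human retinal organoids and tumors, because they contain proliferating cone precursors that express ganglion markers. Those cells inflate both the neuron count and the cycling fraction, and separating them takes a cone marker read in each counted cell.

The deciding fact here is that his cultures contain no photoreceptor-lineage cells. There are no cone precursors to be mistaken for neurons, so a cone channel would have nothing to exclude. He can keep his panel and finish in the ordinary way.

1. He should select fields by a fixed sampling pattern and hide the genotype during scoring, so that striking clusters do not attract extra attention.

2. He should set thresholds from his staining controls and apply them equally to both lines.

3. He should count a neuron when an SNCG-positive cell body encloses its own intact nucleus, and then read Ki67 in that nucleus. Stepping through the stack prevents an underlying undifferentiated cell from lending its signal to a neuron.

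4. He should calculate the cycling fraction by dividing the cells positive for both SNCG and Ki67 by all SNCG-positive cells.

5. He should also give neurons per unit area and total nuclei, since differences in survival or density can alter percentages.

6. He should compare genotypes across independent conversions, treating each conversion as a replicate and pooling the fields within it.

If the difference holds across conversions, his reading stands, and a larger share of the RB1-null ganglion-like cells are in the cell cycle. Ki67 does not show that a cell completes division, so his present wording is the right strength. The figure can go forward with the stains he already has.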